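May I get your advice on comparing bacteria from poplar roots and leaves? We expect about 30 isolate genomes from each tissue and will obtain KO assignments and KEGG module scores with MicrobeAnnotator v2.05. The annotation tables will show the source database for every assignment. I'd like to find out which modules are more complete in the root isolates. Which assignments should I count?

Most people would simply keep the KOfam assignments, but those include unfiltered hits to profiles lacking bit score thresholds. Even very weak ones raise module scores.

Find those KOs in your release, check their hits' e-values and strip out the calls. Consider modules that drop unresolved, as real genes may be lost.

Where thresholds exist, keep passing hits. Also annotate an unassigned protein if all its hits reaching half the threshold, at e-values of 1e-5 or below, identify one KO. Flag these additions as less certain, then recalculate and compare roots with leaves.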